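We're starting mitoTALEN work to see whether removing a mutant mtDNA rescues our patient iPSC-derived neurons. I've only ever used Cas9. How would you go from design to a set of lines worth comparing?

I'd shift heteroplasmy in the iPSCs, derive clones and then differentiate. First measure mutation load by ddPCR or deep sequencing and sequence the whole mtDNA. You need some wild-type genomes, because unlike Cas9 editing, this works by destroying cut molecules and letting the survivors repopulate. A homoplasmic line needs base editing, if the change is suitable, or mitochondrial replacement.

Design three or four pairs, with each arm binding roughly 12 to 17 bases around a 14 to 17 base spacer. Put the mutant base within one arm's site, ideally exploiting the preference for T immediately before the bound sequence. Shorter discriminating arms often distinguish single mismatches better. For a deletion, place the arms on either side of the junction. Adapt a published mitoTALEN backbone with mitochondrial targeting sequences, no nuclear localisation signal, obligate heterodimeric FokI and a different fluorescent marker for each arm.

Screen pairs transiently in patient fibroblasts, cybrids or the iPSCs themselves, confirming mitochondrial localisation by tag staining. Sort double-positive cells at 48 hours, then measure load and copy number at about days 3 and 14. Choose the pair giving the largest shift with full copy number recovery. If selectivity is poor, lower the dose or move the arm. If shifts are small, repeat the treatment or try mRNA delivery.

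Nucleofect about a million iPSCs with a few micrograms of each plasmid, sort, and plate with ROCK inhibitor and uridine at 50 µg/ml. Run catalytically dead TALENs alongside. Screen 24 to 48 clones, keeping at least three with low load, three high-load controls and any intermediates, which reveal the threshold. Subclone untreated cells too, since spontaneous segregation can supply matched lines without a nuclease.

Before banking, check karyotype, pluripotency, plasmid loss, copy number and whole mtDNA sequence. Compare lines across three differentiations run side by side, treating the clone as the replicate and ideally adding a second patient. Remeasure load in the neurons you actually assay, because it can drift.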